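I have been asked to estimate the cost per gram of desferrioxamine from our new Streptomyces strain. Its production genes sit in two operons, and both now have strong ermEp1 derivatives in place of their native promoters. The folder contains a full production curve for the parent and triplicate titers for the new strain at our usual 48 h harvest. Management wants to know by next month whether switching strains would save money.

My estimate needs both titer and tank time, and I only know the parent's harvest time. Nominally constitutive promoters can start production about half a day late and keep it going for days longer. I could be pricing an unfinished batch. The evidence for that delay is narrow, so I need our own curves.

I will sample both strains in triplicate every 12 h for at least 96 h, adding points between 12 and 30 h and continuing to a plateau. I need dry biomass and each congener, since the saleable fraction could shift. Onset lies between the last negative and first positive samples.

Nor can I assume that two strong promoters give the best yield. Reporter fusions for each old and new promoter, sampled alongside, will show timing and strength separately. I will subtract promoterless activity, divide by dry biomass, and check the balance between operons by RNA. If yield is poor, I will suggest pairing a strong promoter with one near native strength.

Then I can cost each strain at its own harvest, charging for any extra days.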